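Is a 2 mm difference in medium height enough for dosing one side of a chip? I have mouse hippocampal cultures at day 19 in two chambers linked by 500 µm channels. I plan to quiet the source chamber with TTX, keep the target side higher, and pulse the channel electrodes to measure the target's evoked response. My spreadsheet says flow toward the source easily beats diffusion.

The axons you will stimulate lie right beside the TTX. Flow calculations may fail in axon-filled channels, and you could lose around nine tenths of your evoked responses while spontaneous target firing looks healthy. Seepage is the likely cause, though it is unconfirmed.

Put CPP and CNQX, 50 µM each, in the source chamber instead. They suppress its bursts by blocking excitatory synapses and leave axons excitable. Keep your height difference, wait 20 minutes, and compare with a predrug train. Source responses should vanish while target responses remain near baseline.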